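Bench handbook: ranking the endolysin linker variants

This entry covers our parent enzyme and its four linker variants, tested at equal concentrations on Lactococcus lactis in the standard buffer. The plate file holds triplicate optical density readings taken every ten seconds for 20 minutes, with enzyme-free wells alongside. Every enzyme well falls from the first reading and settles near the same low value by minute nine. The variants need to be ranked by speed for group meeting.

Even the slowest well reaches its floor by minute nine, so the file contains every reaction in full. Runs of three hours or more are needed when a variant is still flat or falling at the end, since a long delay before lysis can pass for inactivity. Nothing on this plate behaves that way, and the usual slope comparison is sound.

1. Plot the raw traces beside the enzyme-free wells and correct for control decay, because cells lose some turbidity unaided.
2. Fit a straight line to the steepest early stretch of each trace, using the same rule throughout. The decline starts immediately, so there is no resolvable lag to estimate with a sigmoidal fit.
3. Average the triplicate slopes and divide by the parent's mean. The matched concentrations make these ratios directly comparable.
4. Present the ranking with the replicate spread, so that small differences are not overinterpreted.
5. Keep the 20-minute program for repeats at this dose and in this buffer, because it already covers the slowest variant with time to spare.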